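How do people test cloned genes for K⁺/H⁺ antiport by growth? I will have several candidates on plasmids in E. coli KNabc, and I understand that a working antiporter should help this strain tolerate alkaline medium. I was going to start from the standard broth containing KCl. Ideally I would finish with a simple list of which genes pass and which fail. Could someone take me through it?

A quick pass list from that broth could include genes that do nothing. With the usual 87 mM KCl, even negative controls grow at pH 8.0, and a real antiporter only improves growth by degree. If you respond by moving to pH 8.5, you will stop the negatives, but you may also stop a real positive and throw it away.

The change that matters is to omit the added KCl while holding the pH at 8.0. Then negatives fail and positives grow.

1. Prepare 1.0% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris at pH 8.0. Add neither KCl nor NaCl. Make a pH 7.0 version too.
2. Include three controls: empty vector, a known K⁺/H⁺ antiporter (RDD or UmpAB), and Halomonas alkaliphila NhaD, which carries Na⁺ but not K⁺.
3. Preculture at pH 7.0 without added KCl to an OD600 of 1.0.
4. Inoculate both media at 1%, and score after 24 hours at 37 °C.
5. Check that all three controls grow at pH 7.0 and only the K⁺ carrier grows at pH 8.0. Do this first for each new batch, and try adjusting pH or KCl if they don't separate. If NhaD grows while the vector fails, the rescue isn't specific to potassium.
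6. Run your candidates the same way, alongside those controls.
7. Confirm hits by measuring antiport in everted vesicles with sodium-free KCl. Even when NhaD fails, a candidate with higher sodium affinity could be using trace Na⁺.

The clean split is established in KNabc for RDD and UmpAB, which both carry Na⁺ as well. It may not extend to other hosts or to K⁺-only, low-affinity or weakly expressed antiporters, so a clear tube doesn't exclude antiport. Head your two columns "rescued" and "not rescued", and take the first column on to vesicles.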